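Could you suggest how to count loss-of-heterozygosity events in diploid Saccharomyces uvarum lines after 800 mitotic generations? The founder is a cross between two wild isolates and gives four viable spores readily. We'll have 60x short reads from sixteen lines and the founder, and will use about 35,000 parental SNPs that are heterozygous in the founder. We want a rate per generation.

The usual worry is homozygosity that predates the experiment, but your choice of markers covers that. I'd think more about having 35,000 chances per line to misread something that seldom changes. With so many opportunities, slight fallibility can create more sightings than reality does. Wildlife surveyors who accept every call or dropping as proof of residence end up with animals on empty plots, unless they anchor the analysis on unmistakable evidence.

A brief homozygous run is your doubtful dropping, and accepting them all would probably raise your rate. In hybrid yeast, tracts with fewer than ten SNPs, above all two or three, can be false even at 70x with unique mapping and indel realignment. Diploid miscalling is the likely reason. For your species and pipeline, this is a suspicion to test.

Provisionally require ten consecutive SNPs homozygous for one parent, at normal depth. Dissect a tetrad from each of several lines and sequence all four spores, which should segregate 4:0 across any real tract. Group candidates by marker count, find the lowest cutoff that leaves no contradictions, and calculate your rate with it. Report shorter tracts separately, and only if confirmed.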